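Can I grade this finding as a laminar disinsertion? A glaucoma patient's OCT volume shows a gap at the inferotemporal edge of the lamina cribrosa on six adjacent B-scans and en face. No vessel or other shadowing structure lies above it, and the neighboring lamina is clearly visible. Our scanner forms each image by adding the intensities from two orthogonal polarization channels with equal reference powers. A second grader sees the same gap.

OCT that detects just one polarization component can lose signal beside birefringent sclera, making an intact laminar edge look detached. Your scanner, however, adds the intensities of two orthogonal channels, giving |E1|² + |E2|². Those images are already polarization-independent, so that explanation does not apply.

The ordinary criteria are therefore enough. The gap continues through adjacent sections, appears en face, is not under a shadow, and has been confirmed by another reader. Grade it as a disinsertion and record its location and extent. You need neither a rescan nor a birefringence caveat.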